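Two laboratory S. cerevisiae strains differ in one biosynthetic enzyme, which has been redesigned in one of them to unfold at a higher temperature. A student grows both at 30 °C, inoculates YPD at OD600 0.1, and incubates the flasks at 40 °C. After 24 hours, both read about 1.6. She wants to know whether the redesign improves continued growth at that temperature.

Passage both strains at 40 °C for about seven days, resetting to OD600 0.1 every 24 hours, and compare their densities once these are steady.

The reasoning starts with the inoculum, whose enzymes and membranes were built at 30 °C. Each doubling roughly halves that inheritance per cell, leaving 1/2^n after n doublings. A passage supplies n = log2(final OD600 / 0.1), so reaching 1.6 takes four doublings and leaves about 1/16. Much of that day's growth therefore happened with a considerable inheritance, which could mask a difference between the strains. A second such passage leaves 1/256, and a third leaves 1/4096. Saturated cultures barely divide, so continued dilution requires fresh medium, with a transfer volume of 0.1 × final volume / measured OD600.

This masking mechanism is plausible but unproven, so the arithmetic cannot fix the waiting time. Plot each passage, and extend the series while either strain drifts.

Finally, each flask descends from the previous one, making successive readings dependent. Maintain five separate lineages per strain, reduce each to its mean over a prespecified late window, and apply a two-sided Welch's t-test.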